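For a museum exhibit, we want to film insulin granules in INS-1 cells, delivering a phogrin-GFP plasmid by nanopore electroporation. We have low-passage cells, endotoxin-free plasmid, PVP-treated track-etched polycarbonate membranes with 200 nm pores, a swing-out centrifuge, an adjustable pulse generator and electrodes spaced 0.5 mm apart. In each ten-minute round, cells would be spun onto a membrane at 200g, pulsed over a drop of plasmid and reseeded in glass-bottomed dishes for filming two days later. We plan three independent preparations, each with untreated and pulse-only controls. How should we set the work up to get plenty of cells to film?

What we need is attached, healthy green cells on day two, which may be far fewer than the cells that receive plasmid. Even so, delivery comes first, and it depends on a surface the cells have only just met. Does being spun against that surface amount to sealing onto it? General principles cannot settle this, and the answer so far rests on a small amount of experimental evidence in these cells. When INS-1 cells are pulsed minutes after spinning, PVP-treated polycarbonate tends to leave very few carrying plasmid, and neither bare membrane nor fibronectin seems to rescue them. A thin alumina layer gives many more positive cells, probably because they grip it quickly enough to seal the pores. Adjusting dose or voltage on our present membranes therefore risks three nearly dark preparations.

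We will run all three preparations, with their controls, on membranes given about 12 nm of alumina by atomic layer deposition. A short pilot at our real spin-to-pulse delay will compare immediate uptake of fluorescently labelled plasmid on coated and uncoated pieces. Since heavily loaded cells may later detach, we will judge the final yield by counting attached green cells on day two.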